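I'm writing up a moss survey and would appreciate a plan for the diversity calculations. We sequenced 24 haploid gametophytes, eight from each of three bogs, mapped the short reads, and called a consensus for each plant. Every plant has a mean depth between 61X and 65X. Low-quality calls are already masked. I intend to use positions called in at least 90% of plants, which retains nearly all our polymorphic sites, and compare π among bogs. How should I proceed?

Go ahead with all 24 plants and your proposed filter. For each pair, divide differences by the retained positions called in both, counting invariant positions, and then average within each bog.

Trouble arises when depths are unequal: shallow genomes look too much like the reference, and strict completeness rules can disguise this by stripping away variation. Your plants all sit at 61X to 65X, so none is shallow and no bog has a depth advantage. Your filter also costs little polymorphism. You need neither a depth cutoff nor separate depth-matched comparisons.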